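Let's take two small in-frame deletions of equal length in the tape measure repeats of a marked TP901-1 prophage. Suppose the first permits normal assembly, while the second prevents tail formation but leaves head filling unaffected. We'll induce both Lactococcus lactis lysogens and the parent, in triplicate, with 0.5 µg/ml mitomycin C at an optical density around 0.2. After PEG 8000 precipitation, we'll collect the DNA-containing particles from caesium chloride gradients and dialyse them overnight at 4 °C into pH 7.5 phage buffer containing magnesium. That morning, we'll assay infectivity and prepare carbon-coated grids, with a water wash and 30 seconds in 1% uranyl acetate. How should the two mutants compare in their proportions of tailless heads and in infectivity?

The comparison depends on free heads surviving purification and on complete particles keeping their tails, so I would weigh both.

A filled head carries roughly 38 kb of DNA, or about 25 MDa, and is large enough to precipitate with PEG. Without its protein tail it should band somewhat denser than whole phage, which sit at roughly 1.5 g/ml. Taking only the usual phage band could miss it, but you are collecting the DNA-containing particles, so just include both positions. Some heads may leak DNA, which would reduce the second mutant's yield without giving it any tailed particles.

Breakage could also create tailless heads, but it would have to strip nearly every particle of the first mutant to erase the contrast. Your samples spend one night at 4 °C, buffered with magnesium, and are never frozen. Caesium chloride dialyses out over hours, softening the osmotic change. Uranyl acetate is acidic, but it stabilises adsorbed particles during those 30 seconds and never touches the infectivity sample. I would expect minor breakage, with the parent showing the background.

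The second mutant should therefore give essentially all tailless heads and infectivity at or near background, many orders of magnitude below the parent. The first should give mostly complete virions, with a low tailless fraction like the parent's and tails shorter by roughly 0.15 nm per deleted residue. It should be far more infectious than the second and probably near the parent, although the tape measure protein also helps deliver DNA, so your assay must establish whether infectivity is fully retained.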